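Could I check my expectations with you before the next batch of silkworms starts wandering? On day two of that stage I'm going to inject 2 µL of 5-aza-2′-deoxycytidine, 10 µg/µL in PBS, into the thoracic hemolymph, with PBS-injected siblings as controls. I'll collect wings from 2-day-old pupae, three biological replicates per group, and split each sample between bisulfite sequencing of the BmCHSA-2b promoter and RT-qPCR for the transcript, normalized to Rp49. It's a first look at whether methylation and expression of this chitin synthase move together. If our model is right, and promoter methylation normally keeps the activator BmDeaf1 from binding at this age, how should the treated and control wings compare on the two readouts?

The treated wings should show less methylation at the BmCHSA-2b promoter and more transcript, relative to Rp49, than the PBS controls.

The drug gets incorporated into replicating DNA and traps the maintenance methyltransferase. Wing cells are still dividing around the time you inject, so methylation should be diluted over the following divisions. I'd expect a partial drop, since not every cell will replicate while the drug is around. On your model, the newly unmethylated promoters can then bind BmDeaf1, and transcription goes up.

Now, the drug acts across the genome, so could it also raise BmDeaf1 itself? Possibly, but that would push the transcript in the same direction, and you're measuring promoter methylation directly. It would matter if you were claiming that demethylation at this particular promoter causes the rise. You're only asking whether the two move together, and that comparison holds either way.

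So go ahead with this batch. Splitting each sample gives you paired readouts, and the treated replicates should sit together at lower methylation and higher expression.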